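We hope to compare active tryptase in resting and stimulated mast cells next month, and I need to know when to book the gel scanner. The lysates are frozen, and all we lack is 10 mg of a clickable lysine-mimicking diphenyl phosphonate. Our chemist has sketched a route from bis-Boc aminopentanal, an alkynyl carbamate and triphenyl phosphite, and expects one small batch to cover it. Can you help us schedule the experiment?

Change the aldehyde before booking. Double Boc protection gives at most about 5% in this condensation, so your batch will probably fall short. Substitute 5-azidopentanal, which gives nearer 60–70% despite the alkyne. It is potentially explosive, so keep it small-scale, shielded, undistilled and free of azide salts. Allow 16 hours with copper(II) triflate in dichloromethane, the pairing suited to your phosphite. Add three days for liberating the amine with polymer-supported triphenylphosphine in moist THF. Experience with this route is limited, so set the date once a pilot has delivered verified probe.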